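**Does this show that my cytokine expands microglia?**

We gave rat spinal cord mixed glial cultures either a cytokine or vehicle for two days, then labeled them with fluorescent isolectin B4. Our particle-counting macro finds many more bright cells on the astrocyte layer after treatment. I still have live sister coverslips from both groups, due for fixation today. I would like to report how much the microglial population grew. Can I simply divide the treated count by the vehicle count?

**Best answer:** On an astrocyte layer, a microglial cell's visibility with IB4 can depend on its state. Round, activated cells shine, while ramified cells may barely exceed the background. Your vehicle wells probably lose the most cells from the count, so rounding alone could produce an apparent severalfold expansion. A lower threshold would just let in astrocyte signal.

Base your ratio on Iba1, which labels both shapes.

1. Fix the sister coverslips for 25 minutes in 4% paraformaldehyde. Permeabilize with 0.1% Triton X-100, then block in 2% donkey serum for two hours.
2. Stain both groups together with rabbit anti-Iba1 overnight at 4°C. Start at 1:800 and titrate on untreated cells until fine processes show. OX42 against CD11b, at 1:50, also works.
3. Add a Cy3 or Cy5 secondary for one hour, FITC-IB4 in buffer containing calcium, and a nuclear stain.
4. Photograph ten or more random fields per culture at constant settings, without consulting the lectin channel.
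5. Count all nuclei within Iba1-positive cell bodies and divide by area. Treated density divided by vehicle density is the ratio you want.
6. Use your macro for the round, IB4-bright cells, judging brightness against nearby astrocytes. Tune its size and intensity limits on coded, hand-scored images, then lock them.
7. Report the round fraction too, dividing round, IB4-bright, Iba1-positive cells by all Iba1-positive cells. Back any activation claim with MHC II or IL-6.

This concern rests on qualitative co-staining of rat cortical cultures, and the size of the loss is unknown. To check your spinal cultures, score untreated, double-stained fields by lectin first, then uncover Iba1 and calculate the proportion detected for each shape. A sugar-competition control cannot answer this, because it only tests specificity. Trust lectin totals only if the two stains agree.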